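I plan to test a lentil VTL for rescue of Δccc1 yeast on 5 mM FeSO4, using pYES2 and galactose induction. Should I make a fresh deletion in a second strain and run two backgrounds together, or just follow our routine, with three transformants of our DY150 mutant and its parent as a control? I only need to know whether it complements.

Relying on a single host can be risky, because its genetic makeup may conceal a weak rescue, and every transformant inherits that makeup. With plant VTLs, the known difficulty, still unexplained, is that BY4741 can miss activity that DY150 reveals. Your routine mutant is already DY150, however, which is the very strain you would be told to retest in. A new deletion would only add construction and validation work.

Follow your routine. Spot fivefold dilutions on galactose medium lacking uracil, with and without iron, including empty-vector and Arabidopsis VIT1 controls. Score the lentil protein against DY150 Δccc1 carrying empty vector.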